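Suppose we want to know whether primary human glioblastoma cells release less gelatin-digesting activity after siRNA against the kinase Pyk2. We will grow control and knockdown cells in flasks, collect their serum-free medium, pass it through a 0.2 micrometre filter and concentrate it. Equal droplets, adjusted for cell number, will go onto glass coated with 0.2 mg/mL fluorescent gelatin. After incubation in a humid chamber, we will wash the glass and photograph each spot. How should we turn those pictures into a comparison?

Most of you would set a brightness threshold and count everything darker as digested. Let us think about when that goes wrong. In some primary human glioblastoma lines, cells given Pyk2 siRNA and grown on this coating pull it, fold it and tear it. The holes are dark, so the software adds them to the digested area, and a real inhibition could be hidden. With cells on the glass, you would have to look through the raw images for sharp gaps beside bright, bunched gelatin before trusting a number.

But look at what touches our glass. It is filtered medium. The cells stayed in their flasks, and whatever it is about the siRNA that makes them tear gelatin, they cannot pull on a coating they never meet.

So your first instinct is right. Photograph every spot at the same exposure, choose one threshold for the whole experiment, and measure the dark fraction of each droplet's footprint. Then compare control with knockdown across independent batches of medium, and read the difference as a difference in released activity.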